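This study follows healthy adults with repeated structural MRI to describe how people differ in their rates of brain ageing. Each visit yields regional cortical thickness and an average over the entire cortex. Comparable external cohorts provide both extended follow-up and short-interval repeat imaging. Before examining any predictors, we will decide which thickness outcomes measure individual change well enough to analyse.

The usual approach adopts mean thickness on the assumption that a large average must be the most reliable outcome. This counts the error removed and ignores the true slope variance removed with it. The losses roughly balance, so we anticipate middling or slightly better performance.

All images will undergo longitudinal processing. For each outcome, S will be the variance of personal slopes, in percent per year, after adjustment for nonlinear age trends, sex and scanner. Only people with four or more scans spanning over four years will contribute. E will be half the variance of paired percentage differences from rescans separated by days to weeks. Same-session pairs will be excluded because they can share errors.

We will report reliability as S/(S + E/T), where T is the sum of squared deviations of our visit times from their mean, in years. Since the ordering of outcomes varies considerably between datasets, we will recompute it across several sources of S and E. An outcome will be preferred only if its advantage persists and its absolute reliability is adequate.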